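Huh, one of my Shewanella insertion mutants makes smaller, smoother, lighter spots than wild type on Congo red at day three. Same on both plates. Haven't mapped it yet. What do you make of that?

My best bet is a real reduction in matrix, but the smaller size means it could be secondary to slow growth. Colour and wrinkling develop as spots mature, so a slow mutant can simply look young. On the other hand, matrix helps colonies spread, so losing it could explain all three changes.

To separate these, streak to single colonies and spot three isolates beside wild type at matched OD, on plates with and without Congo red, leaving out the antibiotic. Photograph daily to day six or seven and run a broth growth curve alongside. Normal growth with spots that stay pale and smooth points to matrix production or its regulation. Slow growth with colour and texture that catch up suggests a general fitness defect. If the spots are small only on the dye, suspect an envelope defect, such as altered LPS. Congo red can inhibit such mutants, leaving pale spots despite normal matrix production. In that case, compare colony counts with and without dye, and judge matrix with calcofluor white or trypan blue.

Check the colour on the plain plates too. Shewanella gets its salmon tint from cytochromes, so a mutant that is pale without dye may have a heme or cytochrome maturation defect.

Freeze a stock now and, if the purified isolates hold up, map the insertion by arbitrary PCR and Sanger sequencing. Complement before crediting that gene, since insertions can also affect downstream ones. Rescue alone won't distinguish matrix loss from dye sensitivity, as it would correct either.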